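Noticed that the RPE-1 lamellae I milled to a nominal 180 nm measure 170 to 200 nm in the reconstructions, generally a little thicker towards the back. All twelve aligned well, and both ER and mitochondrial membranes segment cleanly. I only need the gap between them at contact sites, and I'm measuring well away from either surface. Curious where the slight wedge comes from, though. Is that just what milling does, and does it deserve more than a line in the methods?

Yes, a slight wedge is a normal result of milling, and a line in the methods is enough. A range of 170 to 200 nm on a nominal 180 nm is good thickness control.

The ion beam has tails, so the front of the lamella gets some extra erosion as you polish. Sputtering also becomes inefficient as a face approaches parallel to the beam, because more ions glance off it. Each face therefore settles at a small angle to the beam, leaving the back thicker. People compensate by polishing with about 0.5 to 1° of over- and undertilt, but I wouldn't change a recipe that gave you twelve good lamellae.

The wedge reflects how much material was removed, so it doesn't change the spacing of the membranes inside, and you're already avoiding the damaged surfaces. You could write: "Lamellae were milled to a nominal thickness of 180 nm and measured 170 to 200 nm in reconstructed tomograms, generally increasing slightly towards the rear. Intermembrane distances were measured at least X nm from either surface."

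Any extra words are better spent on how you define the gap. State whether it runs between bilayer centres or facing edges, since those differ by about 4 to 5 nm, which matters when readers compare your contacts with published values.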